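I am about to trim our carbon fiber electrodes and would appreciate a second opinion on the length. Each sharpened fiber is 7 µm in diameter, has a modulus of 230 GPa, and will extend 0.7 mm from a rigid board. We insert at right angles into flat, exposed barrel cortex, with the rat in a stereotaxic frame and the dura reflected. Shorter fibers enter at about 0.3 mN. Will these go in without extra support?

Keep the 0.7 mm length and use the standard fixed-pinned calculation, with K = 0.7. Designing for a free tip (K = 2) becomes necessary on curved, shifting targets with tough sheaths, such as ganglia, where the point can wander before puncture. Your perpendicular approach to flat, stabilized cortex should hold it in place.

With I = πd⁴/64, the buckling load π²EI/(KL)² is about 1.1 mN, between three and four times your entry force. Go ahead without added support, and confirm straight entry under the microscope on your first pass.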